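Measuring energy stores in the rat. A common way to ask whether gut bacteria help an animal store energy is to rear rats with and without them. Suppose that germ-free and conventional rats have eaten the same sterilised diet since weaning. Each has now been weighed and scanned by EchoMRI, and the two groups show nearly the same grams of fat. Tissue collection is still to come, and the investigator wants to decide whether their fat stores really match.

Settle this by dissection. One worker removes the caecum, and another, blind to group, weighs the interscapular brown, inguinal and visceral fat as the primary outcome. In mice, the scanner appears to count a variable part of the swollen germ-free caecum as fat, so matching readings can hide leaner animals. Subtracting caecal weight from body weight leaves that reading wrong, while rescanning without the caecum can inflate conventional readings. Germ-free rats also have enlarged caeca, but the error is only inferred for them. Check whether they scan higher at equal depot mass.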